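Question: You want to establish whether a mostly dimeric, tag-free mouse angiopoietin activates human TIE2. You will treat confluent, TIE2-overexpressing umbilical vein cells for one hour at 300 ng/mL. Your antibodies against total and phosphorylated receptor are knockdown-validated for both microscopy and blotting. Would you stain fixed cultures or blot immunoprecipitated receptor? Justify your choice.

Model answer: Antibody specificity is the obvious concern, but validation covers both methods. What separates them is that one reduces a varied population to a single value, in which a local change can all but vanish. Myosin phosphatase in fruit fly follicle cells illustrates this: it pulses within a small region, but averaging in the rest of the surface flattens the trace.

Here the region of interest is the cell-cell junction, where a poorly oligomerized ligand may activate a small share of TIE2. Inactive receptor elsewhere probably pulls the blot toward baseline, inviting a false conclusion that the ligand cannot cross species.

I would therefore stain, and measure within junctions, since whole-image means would pool the receptor again. I would outline several hundred contacts per condition using total TIE2, then calculate background-subtracted phospho-TIE2 over total. Across three independent experiments, I would call the ligand inactive under these conditions only if that ratio stayed at vehicle levels while angiopoietin-1 raised it.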